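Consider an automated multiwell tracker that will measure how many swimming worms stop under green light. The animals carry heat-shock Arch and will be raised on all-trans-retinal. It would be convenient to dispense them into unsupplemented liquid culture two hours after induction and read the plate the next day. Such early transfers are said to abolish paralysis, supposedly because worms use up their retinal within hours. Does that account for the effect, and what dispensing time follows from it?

Keep the worms on retinal until the reading, and take that reading 12–24 hours after heat shock. This follows from what the tracker counts.

A worm stops through Arch only if it has made the protein, the protein has bound retinal, and light reaches it. Induction meets the first requirement but not the second. Arch made without retinal gives no paralysis, and feeding retinal afterwards activates it. A moving worm can therefore contain plenty of Arch.

Next comes timing. Even with a constant supply, essentially no worms respond at three hours, about half do at nine, and about 90% do at twelve. End the supply within the first three hours and the response never appears over the following two days. End it at 24 hours and the worms still respond the next day. A transfer at two hours falls in the range that fails.

Depletion is the most plausible reading of this, though the pattern does not prove it. On that account, free retinal lasts only some six hours, and retinal captured by Arch is retained. Tolerance of later transfer might instead come from reserves accumulated during the longer feeding. The six hours is thus too tentative to yield a dispensing time, particularly as liquid culture or another line may shift the schedule.

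The procedure must rest on the response itself.

1. Recover induced worms on plates seeded with bacteria containing 500 µM retinal.
2. If the wells must be unsupplemented, dispense at 24 hours and read within the following day.
3. Check that schedule against continuous retinal and no retinal, using about fifteen animals each from one induced batch, all read together.
4. If it falls short, give three hours of retinal and read again.

For this tracker, replace the two-hour transfer with recovery on retinal, and dispense immediately before an eighteen-hour reading.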